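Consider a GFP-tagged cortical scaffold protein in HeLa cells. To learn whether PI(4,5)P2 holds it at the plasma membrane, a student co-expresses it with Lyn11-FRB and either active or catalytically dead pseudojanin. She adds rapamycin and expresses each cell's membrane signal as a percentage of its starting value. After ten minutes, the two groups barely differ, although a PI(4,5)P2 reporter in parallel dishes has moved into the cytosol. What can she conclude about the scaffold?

She cannot yet conclude that the lipid is dispensable. Lyn11-FRB can itself reduce a peripheral protein's membrane localization, leaving little for rapamycin to release. The dead-enzyme cells carry the same anchor, and normalization relabels any diminished baseline as 100%. The reporter establishes only that the lipid was depleted.

The missing comparison needs no rapamycin. Image the scaffold alone, with the anchor, and with the whole system, matching expression, total DNA and time after transfection. From mean membrane and cytosolic intensities, calculate L = 100 × M/(M + C), and compare the unnormalized values. Free EGFP in separate dishes defines the floor.

If the anchor pushes L toward that floor, the acute assay has lost sensitivity. Check the negative result by omitting the anchor and co-expressing constitutively active 5-phosphatase IV for about 14 hours, alongside inactive-enzyme and scaffold-only controls. Loss confined to the active enzyme supports lipid dependence, although the effect may be indirect.

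Evidence for anchor interference is narrow, so each new protein needs its own baseline comparison.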